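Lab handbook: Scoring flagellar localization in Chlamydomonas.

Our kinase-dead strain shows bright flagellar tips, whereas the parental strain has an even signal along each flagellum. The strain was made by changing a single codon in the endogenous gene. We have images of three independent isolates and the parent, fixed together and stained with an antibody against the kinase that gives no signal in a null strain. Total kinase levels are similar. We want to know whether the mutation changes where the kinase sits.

A bright tip arises when more labeled protein occupies the end of the flagellum than the shaft. With overproduced GFP fusions, weak association between tags may trap a locally concentrated mutant while sparing the wild type, so those comparisons need repeating with an unrelated monomeric tag. Here the kinase is untagged and made from its own locus, and the antibody arrives after fixation. No tag could have trapped it, so score the images as usual.

1. Use unsaturated images taken with identical settings, because clipped peaks understate enrichment.
2. Trace intensity from base to tip with strain names hidden, so that expectations do not guide your choice of flagella.
3. Compute (tip − background)/(shaft − background) from mean intensities. This separates redistribution from overall brightness, and an even signal gives about one.
4. Compare each isolate with the parent, because flagella from one isolate are not independent tests of the mutation.
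5. If the increase is consistent, conclude that the mutation enriches the kinase at tips. Examine delivery, retention and retrieval next, since still images cannot distinguish them.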